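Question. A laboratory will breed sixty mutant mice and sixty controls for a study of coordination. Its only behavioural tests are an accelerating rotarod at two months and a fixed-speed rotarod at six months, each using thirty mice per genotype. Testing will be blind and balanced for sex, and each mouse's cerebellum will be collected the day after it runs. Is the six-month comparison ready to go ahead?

Model answer. An early challenge followed by a similar one raises the possibility that adaptation will shrink the later effect. On the rotarod, a few accelerating sessions may teach mutants enough to match controls at every fixed speed, leaving a null ambiguous until naive mice or a new task are tried.

Such compensation requires the same individual to be present on both occasions. Here, collecting the cerebellum ends each animal's participation after its first test. The six-month mice must therefore be the remaining thirty per genotype, which have never been on a rod and have no practice to draw on.

The comparison can proceed as written. Equal latencies, if estimated with reasonable precision, would support preserved coordination at six months.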